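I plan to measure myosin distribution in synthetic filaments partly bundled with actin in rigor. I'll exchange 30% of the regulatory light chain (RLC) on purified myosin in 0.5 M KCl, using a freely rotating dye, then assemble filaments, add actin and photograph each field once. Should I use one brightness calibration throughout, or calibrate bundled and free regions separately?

**Best answer**

Most people would ask about cumulative bleaching, but you expose each field only once.

A subtler issue is comparing packed with open regions, since packing can keep an incoming label out. In rigor muscle, exchanged RLC can end up richest outside filament overlap, probably through easier access. Labs disagree on this, so check it if you ever move to fibers.

However, the packing must exist while the label goes in. At 0.5 M KCl, myosin is dissolved, and you haven't yet added actin. Labeled and unlabeled molecules are mixed before any bundle forms. Use one calibration, subtract background, and read brightness as proportional to myosin.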